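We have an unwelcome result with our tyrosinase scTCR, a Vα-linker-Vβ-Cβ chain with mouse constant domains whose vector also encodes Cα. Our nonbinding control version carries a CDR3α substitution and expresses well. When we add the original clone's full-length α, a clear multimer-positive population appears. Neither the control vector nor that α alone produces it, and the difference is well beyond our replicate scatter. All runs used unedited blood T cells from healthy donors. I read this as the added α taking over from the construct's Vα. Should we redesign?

A rushed test can condemn a good construct if it offers a lone α to the scTCR in TCR-negative cells, where the lack of other partners makes rescue almost inevitable. Your cells, however, are unedited T cells with their own β chains, and your vector supplies Cα. The signal has already survived competition, so your reading stands and there is no reason to discount it.

Borrowing a constant domain would not repair the altered binding site, and your α-only control argues against binding from pairs formed with endogenous β. This is Vα replacement, which could create new specificities with other α chains.

Go ahead with the redesign. Introduce a disulfide between Vα and the C-terminal end of the linker in both the working and nonbinding versions. Repeat your present comparison, looking for restored binding to fall toward background. Check that the working version retains avidity, and test function against titrated peptide and naturally processed antigen. Experience with this fix is limited, so run the old design alongside it. Even a clean result would not establish clinical safety.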